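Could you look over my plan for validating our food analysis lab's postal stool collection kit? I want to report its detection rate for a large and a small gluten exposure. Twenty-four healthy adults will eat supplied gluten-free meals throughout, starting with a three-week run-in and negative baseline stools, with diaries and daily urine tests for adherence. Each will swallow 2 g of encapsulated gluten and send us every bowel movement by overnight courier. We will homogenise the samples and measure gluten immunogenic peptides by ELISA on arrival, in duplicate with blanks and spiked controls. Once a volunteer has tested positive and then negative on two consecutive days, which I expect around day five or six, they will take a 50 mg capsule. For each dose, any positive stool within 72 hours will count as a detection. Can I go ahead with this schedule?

Your first dose is forty times your second, so a remnant of just 2.5% of it would match the whole small capsule. That makes the schedule depend on whether two negative days really mean the gut is clear.

The peptides you measure resist digestion and travel with the bowel contents, which the colon mixes, holds and releases unevenly. Material from the 2 g dose could linger in a slow volunteer and appear after two negative days. A negative also only means below the cutoff. A drier stool could push the same residue back above it, or the residue could add to a 50 mg signal that would have been missed alone. Because you give the second capsule as soon as the readings have dropped, your 72 hours fall just when this is most plausible. The ELISA cannot tell which capsule a peptide came from, so I would expect any carryover to flatter the small dose. With 24 volunteers, three such cases would add over twelve percentage points.

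The other routes to a wrong answer worry me less. The run-in and negative baselines deal with earlier diet, while supplied meals, diaries and urine tests make substantial lapses unlikely. Homogenising deals with patchiness within a stool, though it cannot help with variation between stools. Some peptide may degrade in the post, but that is part of the performance of a postal kit and belongs in your result. Likewise, a dose that emerges after 72 hours is a fair miss under your definition.

You could lengthen the washout, but you would be guessing how long is enough. Reversing the order uses the three clean weeks you already have for the dose that needs them most, and any remnant of 50 mg should matter very little beside 2 g.

So I would change the schedule, and I am confident it is worth doing. Give 50 mg straight after the negative baseline, then give 2 g a week later, once stools are negative on two consecutive days. Drop the requirement for a positive before moving on, because some volunteers may never show one after the small dose.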